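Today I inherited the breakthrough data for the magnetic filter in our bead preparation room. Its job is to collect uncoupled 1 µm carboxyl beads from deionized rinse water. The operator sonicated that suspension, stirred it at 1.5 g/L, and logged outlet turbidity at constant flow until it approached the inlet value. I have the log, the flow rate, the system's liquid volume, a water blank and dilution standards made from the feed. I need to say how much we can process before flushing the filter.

I should convert turbidity directly to bead concentration and calculate capacity with the standard mass balance. That requires the particles to keep the same size during the run, and I have good reason to expect that here.

The case that would worry me is oligo(dT) beads loaded with RNA. Those can grow into agglomerates of several micrometres after a few minutes in water, even under vigorous stirring, though they stay essentially single in high-salt buffer with SDS. Agglomerates give less turbidity for their mass and are trapped more readily, so a water run can flatter a filter. My feed consists of uncoupled carboxyl beads, which carry no RNA and remain single in water. Water is also the real process liquid, so this run represents the job.

I will work through it in this order.

1. I will subtract the blank from the standards and the log, then fit turbidity against concentration, using only the range that the standards cover.
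2. I will convert time to volume with V = Q·t, where Q is the flow rate, and subtract the liquid volume between inlet and detector to remove the transit delay.
3. I will plot c_out/c_in against corrected volume and mark where it first rises through our permitted loss. If nobody has specified a limit, I will report both the 1% and 5% points.
4. I will calculate retained mass as m = ∫(c_in − c_out) dV up to that point, using the trapezoidal rule. Concentrations in g/L and volumes in litres give grams.
5. I will divide that mass by the mass fed to obtain overall recovery.
6. I will set the flushing volume below the breakthrough volume by our normal operating margin.

My report will give the volume, retained mass and recovery for this flow rate and feed concentration. The data already in hand are enough to finish it.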